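Dear student,

Some stretches of chromatin yield extra DNA before any antibody touches them, probably because they break up easily. When researchers then capture a protein and sequence the attached DNA, those stretches form peaks that can be mistaken for binding.

Brain imaging has a related trap. Stretching a small head to fit a template makes its striatum too large, so averaging a set number of top voxels overstates dopamine transporter binding. Each measurement rewards a trait that nobody meant to measure, which brings me to your plan.

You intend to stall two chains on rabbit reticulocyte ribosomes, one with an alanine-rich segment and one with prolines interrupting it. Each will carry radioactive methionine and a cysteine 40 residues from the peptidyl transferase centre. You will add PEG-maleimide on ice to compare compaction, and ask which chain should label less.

With one number per chain, you cannot separate the property you want from each chain's general readiness to give signal. That readiness, like DNA yield or head size, can decide the comparison. Your cysteine may well be outside the tunnel in both chains, and whichever labels poorly in the open would then be declared compact.

I can't predict which that will be. Exposed labelling of one bacterial arrest peptide settles at 40–50% for compact wild type, yet near 25% for extended variants, so the obvious reading can be backwards.

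To check your system, move the cysteine from 45 inward to 20, five residues at a time, going further out if labelling hasn't levelled. Scale each series to its own plateau. The more compact chain should cross one half further from the transferase centre, so make that your prediction.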